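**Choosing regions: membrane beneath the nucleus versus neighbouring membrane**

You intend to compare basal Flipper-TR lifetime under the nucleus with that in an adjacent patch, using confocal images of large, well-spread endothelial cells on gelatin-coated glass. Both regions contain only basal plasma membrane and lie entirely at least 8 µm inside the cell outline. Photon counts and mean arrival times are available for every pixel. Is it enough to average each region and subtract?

**What matters:** Both regions are at least 8 µm from any edge. Basal images on glass carry a high-lifetime rim in the outermost 1–2 µm, including at retracting and actin-arrested edges. It causes trouble when a region containing that strip is compared with the interior and the difference is credited to protrusion. Neither of your regions touches the strip, so direct subtraction is appropriate.

**Action:**

1. In the region under the nucleus, multiply each pixel's mean arrival time τ by its photon count n.
2. Add the products and divide by the total count, giving Σ(nτ)/Σn. This lets each pixel contribute in proportion to the light collected from it.
3. Repeat for the adjacent patch in the same image.
4. Subtract the adjacent value from the value under the nucleus, to obtain one paired difference per cell.

**Reading the result:** A positive difference means that the basal membrane has a longer lifetime beneath the nucleus than beside it. Keep the regions as drawn, and report the mean difference across cells with its confidence interval.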